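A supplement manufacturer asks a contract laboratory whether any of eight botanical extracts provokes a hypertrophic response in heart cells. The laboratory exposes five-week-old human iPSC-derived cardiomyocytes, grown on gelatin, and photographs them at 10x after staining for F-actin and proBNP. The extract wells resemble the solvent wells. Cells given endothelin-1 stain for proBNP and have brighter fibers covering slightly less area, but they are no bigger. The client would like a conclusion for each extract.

**Question 1. Did the positive control fail?**

No. Human stem cell-derived myocytes can respond vigorously without spreading, possibly because they are flat and structurally immature. Fibers that look about a third brighter while occupying about a fifth less area are compatible with successful stimulation. Enlargement should not be a condition for accepting the plate.

**Question 2. May the laboratory describe the extracts as inactive?**

It may not. Endothelin-1 can drive NPPB up roughly twentyfold, so detecting it establishes only that very large responses are visible. An extract that raised NPPA or NPPB two- to fivefold could escape both stains. Images can rule an extract out only where they reliably reveal a moderate control. This caution rests on a single human line, and the laboratory should image such a control to learn how its own cultures behave.

**Question 3. What work would support a conclusion?**

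All eight extracts need quantitative PCR. Establish nontoxic doses, then expose cells aged 30 days or more for 24 hours in serum-free medium. Run solvent, 100 nM endothelin-1 and, as the moderate control, 10 nM bryostatin-1. In a 96-well format, confirm beforehand that the wells yield enough RNA.

Assay both NPPA and NPPB, since weak activity may appear in just one. After averaging technical replicates, obtain ΔCq by subtracting the mean Cq of two reference genes, such as ACTB and 18S. Express each response as 2^−(ΔCq extract − ΔCq solvent). Each independent differentiation counts as one observation, and four or five are desirable.

Let solvent variability determine the threshold, treating 1.5-fold as provisional. An extract is inactive only when both controls respond and neither gene's upper confidence limit reaches that threshold. Borderline extracts are repeated. Positives are reported as inducing hypertrophy-associated signaling, which does not prove growth.

For supporting images, score perinuclear proBNP at 24 hours, adding brefeldin A at hour 21, and score fiber intensity and area at 48 hours.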